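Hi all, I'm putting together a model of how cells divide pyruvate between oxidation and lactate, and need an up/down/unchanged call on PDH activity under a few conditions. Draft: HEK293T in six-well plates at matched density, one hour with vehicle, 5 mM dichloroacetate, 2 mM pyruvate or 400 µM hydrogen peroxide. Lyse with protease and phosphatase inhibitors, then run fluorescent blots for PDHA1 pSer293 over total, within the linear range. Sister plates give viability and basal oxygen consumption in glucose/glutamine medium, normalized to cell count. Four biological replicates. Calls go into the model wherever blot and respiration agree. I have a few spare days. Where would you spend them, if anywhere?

In HEK293T cells, most glucose-derived pyruvate leaves as lactate, while glutamine supplies a substantial share of respiration. Suppose pyruvate oxidation supports a third of oxygen consumption. A 50% rise in PDH flux would then add only about 17% to the total, even if nothing else moved. But basal respiration is set mostly by ATP demand, so extra pyruvate oxidation tends to displace other fuels, and the net change could easily disappear into well-to-well scatter. Dichloroacetate could work perfectly and still fail your agreement rule.

The blot itself looks sound, with phosphatase inhibitors, total protein normalization and a linear range, and your sister plates cover cell loss. However, Ser293 reports only one control on the enzyme. Flux also depends on pyruvate, NAD+, CoA and intact lipoyl groups. That matters especially with peroxide: 400 µM in two milliliters is 800 nanomoles, against perhaps ten nanomoles of glutathione in the cells. Even with rapid clearance, it could inhibit GAPDH, drain NAD+ and damage aconitase before viability falls. Respiration might then drop for reasons outside PDH while phosphorylation moves either way. Agreement could be accidental, and disagreement could discard a real change. More replicates would resolve neither problem.

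I would spend the days on one carbon-13 tracing experiment across the four conditions. Near the end of the hour, introduce uniformly labeled glucose while maintaining the treatments, with the added pyruvate also labeled in that arm only. Pyruvate would be a poor tracer for every arm, because it is one of your treatments and directly destroys peroxide. Quench at a couple of early times, such as five and fifteen minutes, to catch labeling before it plateaus. Measure the amount of M+2 citrate formed relative to pyruvate's M+3 enrichment, and read labeled lactate from the same samples.

Where citrate labeling clearly speeds up, slows down or holds steady against vehicle, use that as the model's flux call, even if respiration disagrees, and let the blot suggest the mechanism. If peroxide leaves too little labeled pyruvate to interpret, enter that condition as restricted pyruvate supply with PDH activity undetermined.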